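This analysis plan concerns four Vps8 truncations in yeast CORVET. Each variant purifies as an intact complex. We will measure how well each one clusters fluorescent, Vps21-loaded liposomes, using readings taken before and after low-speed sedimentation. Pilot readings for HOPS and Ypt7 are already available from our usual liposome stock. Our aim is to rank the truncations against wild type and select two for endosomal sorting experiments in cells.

Ranking requires a strong wild-type signal, so only liposomes with 10 mol% PI3P in the complete dilinoleoyl vacuole-mimic background will enter the analysis. Standard recipes supply five- to tenfold less, which can leave wild type and defective variants equally near baseline. The HOPS pilot cannot exclude this problem. Plain dilinoleoyl PC/PE is unsuitable even with high PI3P.

Extra PI3P will replace PC, giving dilinoleoyl PC/PE/PS/PA at 37.6/18/4.4/2 mol%, plus 18% soy PI, 10% long-chain PI3P, 8% ergosterol, 1% diacylglycerol and 1% fluorescent PE.

Reactions will contain 100 nM complex and 0.17 mM lipid as 100 nm liposomes, with one GTP-loaded Vps21 per 1,000 lipids. After 10 minutes at 27 °C and 5 minutes at 2,500 × g, tethering will be scored as 1 − (supernatant fluorescence / initial fluorescence).

Variants will be ranked only if wild type clearly exceeds buffer-only and Rab-free controls. Otherwise, lipid composition will be reviewed first. Because support for this PI3P level is limited, we will check it by titration with wild type if material permits.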